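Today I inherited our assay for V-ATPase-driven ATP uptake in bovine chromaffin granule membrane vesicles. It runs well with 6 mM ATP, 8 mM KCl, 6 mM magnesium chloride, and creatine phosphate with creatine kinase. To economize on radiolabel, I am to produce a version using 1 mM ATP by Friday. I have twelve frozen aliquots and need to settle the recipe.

The magnesium salt brings total chloride to 20 mM, which is reasonable for 6 mM ATP but about four times the optimum for 1 mM. The peak follows ATP downward, so if I dilute only the nucleotide, I will be working on the inhibitory side of the curve.

My provisional recipe is therefore 1 mM ATP, 5 mM magnesium acetate and 5 mM KCl. Magnesium sulfate would be a bad substitute, because about 3 mM sulfate costs half the uptake, as does phosphate. I am also keeping creatine kinase, since the pyruvate kinase alternative needs phosphoenolpyruvate, which inhibits at tens of micromolar.

To confirm the peak in our membranes, I will run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride at both ATP levels, balancing with potassium gluconate. Every point gets its own concanamycin blank for subtraction.

If counts collapse at the top, I will check oxonol V, expecting most of the signal to remain. Nigericin will not rescue those tubes, and the remedy is less chloride.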